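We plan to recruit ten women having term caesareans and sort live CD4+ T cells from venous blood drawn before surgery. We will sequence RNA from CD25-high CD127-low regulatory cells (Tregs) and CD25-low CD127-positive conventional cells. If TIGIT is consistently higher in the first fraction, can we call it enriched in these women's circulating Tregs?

Whenever a marker cutoff defines a population, I ask whether a substantial class of true members falls outside it, since their absence could exaggerate a contrast. In pregnancy that concern arises in decidua, where some Tregs express CD127 and PD-1-high FOXP3-negative cells are probably conventional effectors. There you would try CD25-high CD26-low against CD25-low/intermediate, checking with FOXP3 and Helios because published experience is mixed.

But you are sampling blood, for which CD25/CD127 gating was developed and remains appropriate, including at term. Keep both gates as written and compare the fractions within each donor. A consistent difference would support reporting TIGIT as enriched in circulating Tregs.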